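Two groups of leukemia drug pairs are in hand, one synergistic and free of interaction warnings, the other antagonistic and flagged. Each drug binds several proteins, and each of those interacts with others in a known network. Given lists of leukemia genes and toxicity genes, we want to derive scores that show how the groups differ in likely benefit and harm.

Equating short paths with risk would blame the synergistic pairs, which tend to lie nearer both lists. We need preferential reach instead. Suppose influence starts evenly on the pooled targets, as p₀, and at each step half spreads through the normalized adjacency matrix W while half restarts. Then p ← 0.5Wp + 0.5p₀. At convergence, rank non-targets, keep those above the curve's elbow, and test disease and toxicity enrichment separately. Expect synergistic pairs to favor disease genes and flagged pairs to favor general and liver toxicity genes. Cardiotoxicity and neurotoxicity may stay inverted.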